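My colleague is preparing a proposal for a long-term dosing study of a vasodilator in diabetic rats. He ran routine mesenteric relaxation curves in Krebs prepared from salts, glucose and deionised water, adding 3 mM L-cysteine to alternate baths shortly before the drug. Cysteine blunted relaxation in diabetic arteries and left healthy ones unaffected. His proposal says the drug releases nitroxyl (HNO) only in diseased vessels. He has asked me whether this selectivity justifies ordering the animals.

The usual approach takes cysteine sensitivity to mean HNO is present and insensitivity to mean it is absent, but the second inference fails in Krebs lacking a chelator. There, even the established HNO donor Angeli's salt can escape 3 mM cysteine in healthy rat mesenteric arteries while being clearly inhibited in diabetic ones. A short incubation offers no protection. An ordinary HNO donor could thus look just as selective as his drug. Including EDTA brings back inhibition in healthy vessels.

The order should wait. His diabetic result remains valid, but he should record the healthy result as inconclusive, with the buffer composition, and repeat the experiment.

Most importantly, he needs about 26 µM EDTA present from start to finish, and Angeli's salt run beside the drug in both groups. Each agent needs complete curves with and without 3 mM cysteine, applied five minutes beforehand. Support for EDTA rests on a single donor in this artery, so those controls must confirm that it works in his baths.

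Separate segments should receive 100 µM hydroxocobalamin 15 minutes before dosing to test for nitric oxide, with DEA/NO as a reference that should shift roughly four- to eightfold. A negative here does not show that cysteine is working. ODQ is no shortcut, as it reduces responses to both mediators.

For each group, he should report ΔpEC50 (control minus scavenger) and the change in maximum, with confidence intervals. The fold shift equals 10^ΔpEC50. Either a rightward shift or a smaller maximum qualifies as inhibition.

The healthy arteries then guide the decision. If both agents are inhibited, his claim of disease-only release loses its basis. If neither is, the assay needs repair. If only Angeli's salt is inhibited, while both are in diabetic arteries, selectivity is worth pursuing. Even then, HNO is only supported, because cysteine can also suppress other relaxants, including sulfide donors.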